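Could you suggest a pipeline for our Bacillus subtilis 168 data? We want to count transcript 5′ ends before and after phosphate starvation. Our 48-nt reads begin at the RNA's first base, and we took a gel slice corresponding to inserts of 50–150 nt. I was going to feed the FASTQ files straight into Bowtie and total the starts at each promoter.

Look for your 3′ adapter in those files first. Despite that slice, perhaps half the reads could contain it, and Bowtie would reject most of those. Clip it off, preserving the first base, and map everything. Retry unmapped reads as exact 5′ prefixes, one base shorter each round, stopping at the first match or at about 15 nt. Then total the starts separately for each insert length, treating only reads with adapter as short. Promoters yielding mainly short inserts may differ from those yielding full-length reads, and one combined total would conceal that.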